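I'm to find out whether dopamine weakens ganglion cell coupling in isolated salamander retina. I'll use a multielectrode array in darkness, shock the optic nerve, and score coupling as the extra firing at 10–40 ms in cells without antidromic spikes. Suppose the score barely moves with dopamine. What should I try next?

My score takes a response to a strong, artificial input and names it after one pathway. Such an input may also change how readily the responders fire, and any signal arising that way could persist however much the pathway weakens. A flat score might therefore make me dismiss a real effect of dopamine.

In salamander, the brief excitation does survive a gap-junction blocker that usually removes the later suppression. It may partly reflect a shock-induced change in intrinsic excitability, which neither missing antidromic spikes nor an ineffective bath shock would exclude.

So before raising the dose, I'll test the phases separately. I'll take cells firing above 1 Hz and give 100–200 shocks, 1–1.5 seconds apart, before and during 100 µM meclofenamic acid. If suppression goes and excitation stays, I'll drop the early score and repeat the dopamine experiment in fresh retinas, measuring suppression and remembering that it also depends on inhibitory synapses.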